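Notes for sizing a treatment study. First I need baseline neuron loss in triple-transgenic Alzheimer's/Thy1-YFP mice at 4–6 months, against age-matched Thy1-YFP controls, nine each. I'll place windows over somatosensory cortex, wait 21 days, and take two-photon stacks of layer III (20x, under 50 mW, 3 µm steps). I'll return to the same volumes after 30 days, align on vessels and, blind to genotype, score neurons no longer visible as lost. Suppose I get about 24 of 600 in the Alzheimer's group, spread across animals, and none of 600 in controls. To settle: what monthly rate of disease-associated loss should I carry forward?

Losing 24 of 600 neurons is 4% over 30 days, with nothing to subtract for controls. Could cells have vanished because a window clouded, the alignment slipped or the laser damaged them? Those problems would have to fall almost entirely on the Alzheimer's mice to produce this result. Both groups have the same surgery, three weeks of recovery and the same modest laser power, and scoring is blind. A cell body spans several 3 µm steps, so it won't slip between planes. Recovering all 600 control neurons puts background disappearance below roughly 0.5%, and the spread across animals means one bad window isn't responsible.

Counting uncertainty gives a rough 95% interval of 2.6–6%, somewhat wider if the mice differ much. At about 67 neurons per mouse, I expect two or three losses each, so the power calculation should use the mouse as the unit and include a check at the lower bound.

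I'll carry forward a disease-associated loss of about 4% of labelled layer III neurons per month at this age.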